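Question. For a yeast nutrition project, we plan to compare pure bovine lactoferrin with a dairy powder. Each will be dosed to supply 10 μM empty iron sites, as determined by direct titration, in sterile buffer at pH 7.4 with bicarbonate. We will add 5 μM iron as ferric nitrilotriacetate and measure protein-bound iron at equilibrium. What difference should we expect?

Model answer. Poor binding through acidity or lack of bicarbonate is a common worry, but this buffer avoids both. The design does match differently manufactured products on one property, which is risky whenever the outcome depends on another. In yeast growth assays, fragment-rich lactoferrin can be about 16 times as potent as intact protein of similar capacity, probably because fragments act on the cells.

Here there are no cells to act on. The outcome is iron binding, the very property that was titrated, and any fragments that bind iron have already been counted. The ordinary calculation therefore holds. Both products offer a twofold excess of tight binding sites, so expect each to bind nearly all of the 5 μM iron.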